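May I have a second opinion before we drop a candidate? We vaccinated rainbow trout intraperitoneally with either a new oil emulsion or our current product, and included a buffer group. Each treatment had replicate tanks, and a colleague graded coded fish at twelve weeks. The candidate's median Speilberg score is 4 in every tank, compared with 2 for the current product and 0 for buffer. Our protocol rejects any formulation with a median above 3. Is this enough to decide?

Yes, you can reject the candidate on these scores. The Speilberg scale causes trouble in trout when low grades are offered as proof of safety, since pigment, abdominal fluid and microscopic lesions can exist without adhesions. Your decision rests on high grades. A median of 4 reflects substantial adhesions, which are exactly what the scale was designed to detect, and no further finding about pigment or fluid could bring the candidate back under your limit.

Proceed with the ordinary analysis. Tabulate the grades by treatment and tank, give medians and ranges, and state how many of the examined fish exceeded grade 3. If the report needs a formal comparison, use Kruskal–Wallis followed by Dunn's tests on the twelve-week scores, and show the tank medians alongside because tankmates are not fully independent. Agreement among the replicates makes a single bad tank an unlikely explanation, and coding the fish guards against scorer bias.

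Record that the emulsion failed your preset criterion because of adhesions at twelve weeks, and take it out of the programme.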